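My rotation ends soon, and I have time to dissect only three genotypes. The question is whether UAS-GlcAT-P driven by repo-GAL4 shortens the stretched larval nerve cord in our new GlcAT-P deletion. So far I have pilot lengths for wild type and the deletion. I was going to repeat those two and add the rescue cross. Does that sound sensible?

Replace the plain deletion group with deletion homozygotes carrying one copy of repo-GAL4. This driver is a lethal insertion in the glial gene repo and can stretch a mutant cord considerably further, so real rescue could look identical to the plain deletion.

Give that group (D) and the rescue group (R) the same driver chromosome and reporter, and keep wild type (W). Report D − R with its confidence interval, and (D − R)/(D − W) as the fraction rescued, which includes any reversal of the driver's harm. Evidence for that harm is slim, so have someone later compare D with the plain deletion.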